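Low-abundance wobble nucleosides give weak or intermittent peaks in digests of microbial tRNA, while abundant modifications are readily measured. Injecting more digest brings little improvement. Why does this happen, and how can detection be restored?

The likeliest cause is ion suppression. Modified uridines protonate poorly and often elute near salts or abundant canonical nucleosides, so a larger injection adds competing material along with the analyte. Abundant modifications have enough signal to survive this. The other main possibilities are loss during preparation and too little acquisition time per transition.

To distinguish them, spike a standard into solvent, into finished digest and into RNA before digestion, subtracting the unspiked signal. A weak response in finished digest means suppression, loss only from the early spike means degradation or adsorption, and a weak response even in solvent points to the instrument method. Without standards, dilute the digest fivefold. A signal that falls much less than fivefold suggests suppression or saturation.

For suppression, reduce digest salts, use volatile buffer, inject in water and divert the solvent front. On an aqueous-compatible C18 column, hold at 0 to 2% organic for a few minutes, then use a shallow gradient to separate targets from the canonical peaks. A PFP or HILIC column is worth trying if they still coelute.

For preparation losses, digest for two to three hours with deferoxamine and BHT, check filter recovery and analyse promptly, since thiouridines oxidise. Hypermodified anticodons can also resist digestion, which a free nucleoside spike will not reveal, so test whether more enzyme or a nuclease P1 predigestion raises the yield. With Benzonase, phosphodiesterase I and alkaline phosphatase, however, harder digestion may release part of mnm5s2U and its seleno and geranyl relatives as unidentified products 154 Da heavier, so a vanishing dinucleotide does not prove full recovery. Search the whole run for both forms (for protonated mnm5s2U, about m/z 458.1, and 610.1 for the dinucleotide with uridine), checking against an enzyme-only blank. If they are substantial, validate another digestion or report the free nucleoside as a lower bound.

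For acquisition, use scheduled MRM with roughly 30 to 50 ms dwell times and at least 12 points per peak. Optimise source and collision settings individually, checking for in-source ribose loss and sodium adducts. Side-chain fragments sometimes outperform the usual 132 Da loss.

If peaks remain marginal, enrich the relevant tRNA with a biotinylated complementary oligonucleotide, or collect the LC fraction and concentrate it. Run E. coli tRNA alongside as a positive control, because your organism may make a different wobble derivative that your transitions miss.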